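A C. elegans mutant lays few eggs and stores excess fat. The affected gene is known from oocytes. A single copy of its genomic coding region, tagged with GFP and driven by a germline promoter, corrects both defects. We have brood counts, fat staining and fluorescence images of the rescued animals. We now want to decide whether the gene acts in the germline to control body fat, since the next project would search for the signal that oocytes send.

Start from what produces a rescue. The phenotype responds to functional protein wherever it is made, so rescue implicates the germline only if other sources are excluded. Those sources depend on all the inserted DNA. Native introns can add intestinal expression to a germline construct, possibly through GATA-factor sites, and the intestine is a major fat store. Trusting the promoter could send you hunting for a signal that does not exist.

First list the retained native sequence, then scan the introns for tissue-defining sites, especially GATA sites. With L intron bases, two strands and a match probability p per position given the base composition, chance yields about 2Lp hits. Matches therefore only nominate tissues. Predict germline plus those candidates. The intron explanation is untested and the frequency of the effect unknown, so measurement must decide.

Gut brightness is the sum of granule autofluorescence and tag fluorescence. Age-matched untagged animals estimate the first term, giving:

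Gut tag signal = transgenic gut intensity − mean untagged gut intensity.

Image whole animals identically, including long exposures. A remainder beyond control variation is probably real if it is specific to the GFP channel and recurs in independent insertions.

Protein in the gut was either made there or imported, so next look there for transgene RNA. Then compare a version with mutated sites, or cDNA with synthetic introns, at the same locus. Verify its pattern, and if gut signal persists, examine the promoter, untranslated regions and insertion site.

The decisive test follows: remove the extra expression, confirm that germline expression is retained, and measure fat again. Continued rescue supports a germline site of action. Lost rescue suggests that the intestinal protein contributed. Even then, you must examine the endogenous product before claiming that the native gene is expressed in the gut.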